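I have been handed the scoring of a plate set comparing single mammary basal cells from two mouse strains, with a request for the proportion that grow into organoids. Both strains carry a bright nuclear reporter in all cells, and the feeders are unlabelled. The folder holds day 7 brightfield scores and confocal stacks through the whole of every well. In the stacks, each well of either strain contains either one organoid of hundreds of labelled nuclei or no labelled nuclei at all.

Before dividing, I should ask whether a blank brightfield score could conceal a clone. That happens when a population makes clones too small to see, as mammary luminal progenitors often do. Its frequency can then read about half the true value, and a difference in growth passes for a difference in number. I would deal with that by replating all wells, blanks included, into a colony assay and keeping frequency apart from output.

Here, though, the stacks resolve individual nuclei throughout each well, and the wells without organoids hold no donor cells. Neither strain has a class of tiny clones, and every clone present is far above the limit of visibility. Replating the blanks would transfer only feeders.

So the ordinary count will do. For each strain I will divide wells with an organoid by wells seeded, calculate this mouse by mouse, and compare the strains using mice as replicates. I will label the result organoid-forming frequency and send it this afternoon.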